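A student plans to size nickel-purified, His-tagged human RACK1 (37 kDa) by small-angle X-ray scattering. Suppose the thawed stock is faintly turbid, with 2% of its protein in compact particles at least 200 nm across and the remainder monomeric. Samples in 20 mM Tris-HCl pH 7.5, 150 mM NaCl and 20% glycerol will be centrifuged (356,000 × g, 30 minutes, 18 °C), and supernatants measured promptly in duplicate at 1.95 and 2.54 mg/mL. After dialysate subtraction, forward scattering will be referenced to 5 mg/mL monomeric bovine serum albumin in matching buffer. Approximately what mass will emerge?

The mass should come out near 37 kDa, the monomer value, at both concentrations, within the usual uncertainty of roughly 10–15%.

Forward scattering divided by mass concentration is proportional to the weight-average molecular mass. The turbidity therefore deserves a thought, because a compact 200 nm particle weighs as much as tens of thousands of monomers, and 2% of the protein in that form would distort the lowest angles if it reached the beam.

It will not survive this spin, however. Even allowing for glycerol roughly doubling the viscosity, such particles should sediment at something like a millimetre per second at 356,000 × g, clearing the tube within a minute or so. The monomer moves only about a millimetre in the whole 30 minutes. Prompt measurement leaves little time for new aggregates to form, and losing 2% of the protein barely changes the concentration.

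Because the albumin is in matching buffer, glycerol's reduction of contrast essentially cancels. RACK1's concentration-normalised forward scattering should be about 0.56 times that of 66 kDa albumin, giving about 37 kDa.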